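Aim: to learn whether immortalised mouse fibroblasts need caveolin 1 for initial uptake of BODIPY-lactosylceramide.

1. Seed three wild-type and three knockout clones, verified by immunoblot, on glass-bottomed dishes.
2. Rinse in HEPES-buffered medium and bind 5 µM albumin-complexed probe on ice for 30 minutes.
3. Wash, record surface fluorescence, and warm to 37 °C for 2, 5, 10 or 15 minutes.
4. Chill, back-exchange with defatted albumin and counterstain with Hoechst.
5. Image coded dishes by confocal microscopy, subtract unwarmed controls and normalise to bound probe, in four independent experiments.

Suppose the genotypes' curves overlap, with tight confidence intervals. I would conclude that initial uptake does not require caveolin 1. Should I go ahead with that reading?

Your readout is fluorescence that defatted albumin can no longer remove, so the first question is whether the curves could overlap without reporting endocytosis. Probe stuck to the glass or left in the outer leaflet would give both genotypes a shared signal. However, it should also appear in the unwarmed controls you subtract, and would not readily explain a rise with warming. Spontaneous flipping to the inner leaflet could protect a lipid from extraction, but the bulky, polar lactose headgroup makes that unlikely within minutes. Breakdown to fluorescent ceramide, which crosses membranes more easily, largely follows internalisation and should contribute little this early.

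A real difference could also be hidden. Caveolin loss might alter how much probe the membrane takes up on ice, but you measure that and normalise to it. Recycling could bring unequal entry rates to a similar plateau, but the 2 and 5 minute points should expose the difference. Crowded BODIPY loses green emission and shifts towards red, which could compress bright endosomal signals. That would matter for a precise rate comparison, but it is unlikely to make severely impaired uptake match normal uptake throughout the time course. Residual caveolin or an unusual clone is also an unconvincing explanation with three verified knockouts.

Finally, the knockouts might use another route, or these wild-type cells might make little use of caveolae. Either would undermine a claim about which pathway normally carries the lipid. Neither undermines yours, because uptake that proceeds normally without caveolin 1 does not require it. If it were required, the knockouts should stay near their unwarmed baseline while the wild-type signal climbs.

I would go ahead as planned. Given overlapping curves that rise with warming, I am fairly confident that initial uptake does not require caveolin 1 in these fibroblasts under your labelling conditions, and the risk of a concealed requirement is low.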